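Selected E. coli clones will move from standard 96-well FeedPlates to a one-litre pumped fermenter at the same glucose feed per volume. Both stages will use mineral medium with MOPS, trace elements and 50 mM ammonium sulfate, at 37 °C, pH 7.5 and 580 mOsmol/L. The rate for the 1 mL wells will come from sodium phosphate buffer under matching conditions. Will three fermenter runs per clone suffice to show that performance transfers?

Review: All three runs would inherit one pump setting, derived from a proxy for the medium. If the proxy lacks something that influences delivery, every replicate carries the same bias, and repetition only makes the wrong answer more convincing.

Here the phosphate buffer omits ammonium, which affects the plate but has no influence on a pump. The fermenter would be set near 0.2 g/L/h, while the wells actually receive about 0.1. Any resulting change in growth or productivity would be wrongly put down to scale.

The standard silicone yields only about half as much measurable glucose when ammonium exceeds roughly 20 mM, even at matched pH and osmolality, and this medium has 100 mM. A reaction with ammonia inside the matrix may be responsible. One high-release formulation is almost insensitive, so the calibration must be specific to the plate type as well as the medium.

Three runs is a reasonable start once that is fixed. Please measure release in the complete cell-free medium, using triplicate wells at each time point and weighing for evaporation. Fit slope and intercept, excluding values above about 13 mg. Set the pump from that slope, which should come to about 93 mg/h per litre, and represent the burst with about 0.9 g/L of starting glucose.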